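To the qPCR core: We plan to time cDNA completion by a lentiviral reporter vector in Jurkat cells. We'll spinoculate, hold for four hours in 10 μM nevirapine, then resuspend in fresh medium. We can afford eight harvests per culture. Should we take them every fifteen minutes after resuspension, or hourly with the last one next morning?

Your first schedule stakes every sample on a process resuming when its inhibitor is withdrawn. Yet cells may retain a drug, and stalled machinery may deteriorate, so reversible binding doesn't ensure quick recovery. If your reverse transcription complexes restart slowly, all eight harvests could precede the rise, and you might mistake delay for permanent failure.

In 293T cells, cDNA synthesis stays suppressed for hours after this pulse, with no catch-up burst. The cause is unknown and the evidence narrow, so for Jurkat cells it's a suspicion to check.

Choose the hourly schedule, starting at washout, and we'll measure early and late products. Include untreated and continuously treated cultures, resuspended alike, and normalize everything to one untreated reference. The morning sample should help separate delay from loss. Count resuspension as the start of synthesis only if the curve promptly climbs about as steeply as the untreated culture's initial rise.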